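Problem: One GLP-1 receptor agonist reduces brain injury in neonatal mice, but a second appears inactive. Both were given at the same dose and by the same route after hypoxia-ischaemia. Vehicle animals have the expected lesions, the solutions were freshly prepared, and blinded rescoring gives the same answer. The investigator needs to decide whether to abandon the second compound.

Possible cause: The drug may be lowering blood glucose enough to cancel its benefit. In injured pups, semaglutide can cause sustained hypoglycaemia and deaths at a dose tolerated with exendin-4. Larger groups will only reproduce this bias.

Check: Take glucose readings from injured pups on each treatment, including vehicle, before dosing and after 30 minutes, 2 hours and 24 hours. Compare mortality. Where deaths carry the maximum score, also summarise survivors alone.

Remedy: If readings fall, supply oral glucose at 2 mg/g, remeasure and adjust. Reduce the drug dose as well, exploring single semaglutide injections within roughly 0.1–0.5 µg/g. Changing to subcutaneous delivery is not enough.

Confirmation: This explanation is likely but unproven, so run vehicle, the original dose and the reduced dose with and without supplementation. Restored protection at the original dose, relative to supplemented vehicle, supports it. Monitor temperature back in the nest, because cooling can inflate benefit.

If glucose is normal: Examine exposure, treatment timing and power. Assay brain cAMP as an indirect check before blaming penetration.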